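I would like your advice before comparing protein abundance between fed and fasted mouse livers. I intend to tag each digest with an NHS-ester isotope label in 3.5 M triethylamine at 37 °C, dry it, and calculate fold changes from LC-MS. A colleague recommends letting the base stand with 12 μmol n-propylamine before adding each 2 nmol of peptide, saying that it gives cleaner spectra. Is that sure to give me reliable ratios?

Your NHS ester reacts with primary amines, so the answer is no. The n-propylamine, in roughly 6,000-fold excess over peptide, would consume the label. Your colleague's concern is real, though: acetaldehyde in untreated triethylamine adds 26.016 Da at peptide N-terminal ends, which could distort ratios. Try a non-amine base, such as sodium bicarbonate, at the label's recommended pH. Check labeling efficiency and search N-termini and lysines for that shift. If it persists, seek another aldehyde source. Calculate fold changes only after confirming that the adduct is gone.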